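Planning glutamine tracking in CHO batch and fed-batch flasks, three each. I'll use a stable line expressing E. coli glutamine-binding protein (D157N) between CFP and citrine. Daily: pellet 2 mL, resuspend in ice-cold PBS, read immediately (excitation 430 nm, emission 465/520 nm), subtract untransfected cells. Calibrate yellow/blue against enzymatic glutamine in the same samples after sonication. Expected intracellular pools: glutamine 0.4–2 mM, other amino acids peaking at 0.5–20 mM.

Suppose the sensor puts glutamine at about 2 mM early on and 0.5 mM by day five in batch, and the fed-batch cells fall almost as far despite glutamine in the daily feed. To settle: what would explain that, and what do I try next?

If this reading proved wrong despite a tidy calibration, I'd look for something that both measurements share. Both use the same pellet, so glutamine could leak into the PBS, or leftover medium could inflate the enzymatic value. An immediate, cold read should keep leakage far short of a fourfold change. Carryover matters more because the cells occupy only microlitres, so I'd rinse the calibration pellets quickly. It could distort the millimolar scale, but it would not create a fall in the intracellular sensor's ratio.

Could other amino acids be driving that ratio? They reach roughly ten to forty times the glutamine concentration, but the binding protein is selective, and competitors would have to decline in step with enzymatic glutamine. I think that is unlikely.

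My best explanation is therefore real depletion: the growing fed-batch population consumes glutamine about as fast as I supply it, and sampling before each feed catches the trough. Spontaneous breakdown in the feed may contribute. Next I'd measure medium glutamine, ammonia and viable cell density, and read the sensor before and a few hours after feeding. If the medium runs low and the sensor rebounds, I'd scale the feed to cell number, using smaller, more frequent doses or alanyl-glutamine. If medium glutamine stays high, I'd investigate reduced uptake.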